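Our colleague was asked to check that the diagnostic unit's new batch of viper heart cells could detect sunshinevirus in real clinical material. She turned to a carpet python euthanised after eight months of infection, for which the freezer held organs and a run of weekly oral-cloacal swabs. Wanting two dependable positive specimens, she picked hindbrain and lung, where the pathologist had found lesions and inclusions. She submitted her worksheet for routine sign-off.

In pythons infected for months, visible damage does not predict where sunshinevirus can be recovered. Brain and lung often yield nothing, so good cells could fail her check. She should rank the swabs by qPCR and use the highest, vortexed, clarified and filtered at 0.45 µm, in medium containing antibacterial and antifungal agents. Her second specimen should be a clarified homogenate of liver and kidney together. Support for these choices is limited and neither is guaranteed positive, so she should also put both onto a trusted batch of cells.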